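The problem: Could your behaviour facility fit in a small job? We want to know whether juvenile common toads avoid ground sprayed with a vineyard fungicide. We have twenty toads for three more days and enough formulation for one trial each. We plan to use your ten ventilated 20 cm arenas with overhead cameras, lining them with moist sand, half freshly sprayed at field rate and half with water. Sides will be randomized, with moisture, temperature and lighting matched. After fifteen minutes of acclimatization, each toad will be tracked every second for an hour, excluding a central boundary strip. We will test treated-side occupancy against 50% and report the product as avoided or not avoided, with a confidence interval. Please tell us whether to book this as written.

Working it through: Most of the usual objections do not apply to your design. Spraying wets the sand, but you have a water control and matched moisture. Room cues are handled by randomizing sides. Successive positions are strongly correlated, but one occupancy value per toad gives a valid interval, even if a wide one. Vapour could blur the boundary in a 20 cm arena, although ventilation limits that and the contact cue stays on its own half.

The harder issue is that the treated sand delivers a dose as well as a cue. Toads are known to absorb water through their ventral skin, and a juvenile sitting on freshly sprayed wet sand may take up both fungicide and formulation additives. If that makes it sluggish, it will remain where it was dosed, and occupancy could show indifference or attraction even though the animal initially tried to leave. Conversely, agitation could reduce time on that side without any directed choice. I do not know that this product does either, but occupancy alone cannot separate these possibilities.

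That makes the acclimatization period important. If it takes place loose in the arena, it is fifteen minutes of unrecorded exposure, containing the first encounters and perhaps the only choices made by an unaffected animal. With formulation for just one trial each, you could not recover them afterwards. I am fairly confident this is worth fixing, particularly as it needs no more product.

The same holds for whatever happens after the cameras stop, so how many choices will an hour contain? Even a healthy toad may freeze after handling, and it sits for long spells and varies its activity between day and night. Your 3,600 positions could mostly describe where it first settled. If the product becomes unpleasant only as the skin takes it up, avoidance would also emerge slowly, through where the animal eventually rests. An hour could therefore give about 50% for a product that is clearly avoided over a day, and your interval would describe only that hour.

You have time to cover a whole activity cycle. Two batches of ten at 24 hours each fit within three days and use no extra formulation.

Please book those two 24-hour runs instead, recording from the moment of placement, with infrared for the dark phase. Scoring one position every few minutes will do. Test each toad's whole-day occupancy against 50%, and word a null as no avoidance detected over that period. Keep both halves equally moist throughout, so that drying neither harms nor steers the animals. Also plot occupancy and movement by hour, and if toads stall on treated sand and stay inactive through the night, report possible impairment with avoidance undetermined.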